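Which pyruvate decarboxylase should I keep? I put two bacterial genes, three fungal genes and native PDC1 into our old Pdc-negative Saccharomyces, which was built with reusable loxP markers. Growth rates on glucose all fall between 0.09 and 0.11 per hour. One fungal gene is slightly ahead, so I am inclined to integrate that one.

Don't choose yet, because your host may be imposing a speed limit that hides large activity differences. Repeated loxP recycling can leave chromosome damage.

Measure the wild-type parent alongside your PDC1 and empty-vector strains, taking µ from exponential ln(OD) slopes. If µ(PDC1)/µ(parent) is very low, say a third, rebuild with Cas9 in a healthy background. Remove PDC5 and PDC6, then PDC1, keeping the cells on ethanol and glycerol. Cure the guide plasmids, verify that rescue improves, and compare every gene again, since your current leader may be noise.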